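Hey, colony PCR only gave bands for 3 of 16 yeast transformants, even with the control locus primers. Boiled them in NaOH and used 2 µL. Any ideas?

Since the control locus failed too, this is most likely a template problem, and the other 13 could still be correct. The usual culprit is too many cells or too much debris in the PCR. Take a barely visible dab of fresh colony, with no agar, into 30 to 50 µL of 20 mM NaOH, so it's only faintly cloudy. Heat at 95 to 99 °C for 10 minutes, spin hard for a minute, and use 1 µL from the top in a 25 µL reaction.

Next I'd suspect NaOH carryover, especially if yours is stronger than 20 mM or your reactions are only 10 µL, because it can push up the pH. Using less lysate helps here too, or you can neutralise with a tenth of a volume of 1 M Tris at pH 8. The other possibility is poor lysis, which is common with old or refrigerated colonies. Patch them onto selective plates, use the overnight growth, and make up fresh NaOH.

The quickest check is to run the control primers on three or four failed lysates, spun down and diluted 1:10, with one that worked as a positive. Also spike a little good genomic DNA into a reaction with 2 µL of failed lysate. If dilution brings the bands back or the spiked reaction fails, it's inhibition. If the spike works and the dilutions stay blank, you probably aren't releasing enough DNA. Use 35 cycles and keep products under about 1 kb, ideally nearer 500 bp, since long ones are unreliable from crude lysates.

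If it's still patchy, switch to a lithium acetate and SDS prep. Suspend a colony in 100 µL of 200 mM lithium acetate with 1% SDS, heat at 70 °C for 5 minutes, add 300 µL of ethanol and spin. Wash with 70% ethanol, dry, resuspend in 100 µL of water, spin again and use 1 µL of the supernatant.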